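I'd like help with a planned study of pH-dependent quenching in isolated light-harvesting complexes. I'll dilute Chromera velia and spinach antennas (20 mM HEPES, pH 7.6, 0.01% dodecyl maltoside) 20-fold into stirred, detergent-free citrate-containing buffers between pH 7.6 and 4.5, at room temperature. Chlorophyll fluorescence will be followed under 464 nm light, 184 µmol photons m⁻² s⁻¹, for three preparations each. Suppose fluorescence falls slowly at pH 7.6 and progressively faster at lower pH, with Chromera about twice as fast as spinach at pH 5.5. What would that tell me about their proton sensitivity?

Your dilution takes dodecyl maltoside to about 0.0005%, far below its critical micelle concentration of roughly 0.009%. The antennas should therefore associate and quench even at pH 7.6, which explains the slow decline there. Since every sample gets the same dilution, the acceleration in acid reflects protonation. The species comparison could be skewed if Chromera simply aggregates faster on losing detergent, but that would require a similar twofold advantage at pH 7.6. Your neutral curves test this directly, provided chlorophyll concentration and detergent carryover are matched.

You might also wonder whether acid is damaging the complexes, since unfolding or conversion of chlorophyll to pheophytin can change fluorescence. To explain your result, damage would have to remove a large share of the emission within seconds to minutes at pH 5.5. That is unlikely. Protein-bound chlorophyll is fairly well protected, this pH is near what the lumenal face of an antenna meets in strong light, and your illumination is modest. Damage is more plausible during long exposures at pH 4.5, which your main comparison does not depend on. Adding detergent back to well above its micelle concentration at the end of a run, with neutralization if needed, should restore most of the fluorescence and confirm this cheaply.

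I would read the result as showing that protons promote quenching in both antennas, and that the isolated Chromera antenna responds faster at pH 5.5. Provided the neutral rates are similar, that supports greater proton sensitivity. Plot the rate above the pH 7.6 baseline against measured final pH, because a midpoint shifted to higher pH would show that Chromera needs less acid to switch, whereas a taller curve with the same midpoint would show faster quenching once protonated. The conclusion applies to aggregation-associated quenching in vitro and is consistent with, though not proof of, easier triggering in the cell.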